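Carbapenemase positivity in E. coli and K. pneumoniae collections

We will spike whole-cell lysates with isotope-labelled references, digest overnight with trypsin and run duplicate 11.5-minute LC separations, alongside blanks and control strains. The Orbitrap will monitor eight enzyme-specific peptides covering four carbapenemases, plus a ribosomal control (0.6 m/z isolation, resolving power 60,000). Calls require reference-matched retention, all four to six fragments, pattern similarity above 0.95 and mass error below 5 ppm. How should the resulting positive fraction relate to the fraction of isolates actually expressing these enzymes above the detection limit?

Parallel reaction monitoring isolates a narrow precursor window, fragments its contents and measures the products at high mass accuracy. Each labelled reference elutes with its natural counterpart and fragments in the same way, providing a retention and pattern standard within every run.

An 11.5-minute separation of a whole-cell digest will certainly leave unrelated peptides eluting with the targets. To cause a false call, however, one would have to pass the 0.6 m/z window at the right time and yield all four to six fragments, each within 5 ppm and in nearly the right proportions. A chance match to one fragment is plausible, but a match to the whole set is very unlikely. The negative control strains check this against a similar bacterial background, while the blanks reveal carryover and the ribosomal peptide confirms extraction and digestion.

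The positive fraction should therefore closely match the fraction of isolates expressing at least one of the four carbapenemases above the detection limit, with no appreciable inflation from the short separation.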